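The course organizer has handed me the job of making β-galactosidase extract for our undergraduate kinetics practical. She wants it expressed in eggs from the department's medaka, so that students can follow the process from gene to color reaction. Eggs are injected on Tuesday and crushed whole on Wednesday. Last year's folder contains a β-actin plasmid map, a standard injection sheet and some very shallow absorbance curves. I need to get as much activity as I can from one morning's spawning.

What do I actually need from these eggs? I need enzyme in a tube, and I do not care whether the embryo made it. The sheet says to hit the cytoplasm because medaka yolk passes material poorly to the embryo, but that reason does not bind me.

Simply putting last year's plasmid in the yolk would probably make things slightly worse. Simply swapping constructs would achieve little, because β-actin, ef1αA and capped mRNA come out about level in the cytoplasm. What pays is ef1αA and yolk together, for something like three and a half times the activity. The head start in translation from mRNA would not help me by Wednesday.

So I will reclone the gene behind ef1αA in a Ds vector, adding a luciferase-EGFP tag provided the enzyme still works with it. My needle mix will contain 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA. I will resist going to 20 ng/µL, which only costs eggs, and I will keep the Ac because the effect of dropping it is unknown.

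On Tuesday I will seat one-cell eggs in wells however they land and put 2–4 nL inside the yolk. I expect about seven in ten to live instead of eight, so I will inject an extra quarter. They then go to 28°C.

On Wednesday almost every survivor should have a glowing yolk. Waiting longer would lose activity. I will crush the glowing eggs whole, starting at 40 in 50 µL of buffer, and spin out the debris. Uninjected eggs get the same treatment to show any native galactosidase.

I am borrowing this expectation from slim evidence with a different reporter, so I want a rehearsal with both plasmids at both sites. Eggs are scarce, so my score will be activity per positive egg × fraction alive × fraction positive. The share that glows would look good everywhere and conceal the winner.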